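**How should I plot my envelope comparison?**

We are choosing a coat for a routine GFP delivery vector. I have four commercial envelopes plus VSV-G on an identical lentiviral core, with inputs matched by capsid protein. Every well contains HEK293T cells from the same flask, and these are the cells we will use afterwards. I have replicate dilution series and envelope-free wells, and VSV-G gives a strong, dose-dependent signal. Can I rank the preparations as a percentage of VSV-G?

**Best answer**

Dividing by VSV-G is the customary approach, and its weakness appears when you compare different cell lines. Some lines admit VSV-G poorly while taking up other envelopes well. Their percentages become inflated, or they get thrown out despite being perfectly able to report entry.

You have just one cell population, however, and VSV-G works well in it. Every preparation is divided by the same well-measured number, which cannot change their order or the fold differences between them. Go ahead with your percentages.

Pick dilutions below saturation and convert each GFP-positive fraction p to m = −ln(1 − p). Subtract the corresponding value for the envelope-free wells, then divide by the amount of capsid protein added. Divide that activity by the VSV-G activity and multiply by 100. Plot the individual replicates so that readers can see the spread.

Label the axis as transduction relative to VSV-G in HEK293T cells. The ranking applies to these preparations in those cells, which is exactly what you need to choose your vector.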